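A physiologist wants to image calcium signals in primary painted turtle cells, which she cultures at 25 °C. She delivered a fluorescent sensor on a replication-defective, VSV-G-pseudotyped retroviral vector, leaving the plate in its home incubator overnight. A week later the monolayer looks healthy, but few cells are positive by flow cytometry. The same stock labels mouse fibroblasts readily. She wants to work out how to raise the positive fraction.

Most people would first concentrate the vector or add polybrene. To see why that should wait, consider how a cell becomes positive.

Suppose it encounters m particles on average, and each completes entry, reverse transcription and integration with probability s(T) at infection temperature T. Independent successes follow a Poisson distribution, so the positive fraction is p = 1 − exp[−m·s(T)].

Extra vector raises m, but most of it is wasted while s stays small. The mouse cells show that the stock works, which points toward the cool incubation. Vector enzymes probably need mammalian warmth, although that explanation is untested. Once integrated, however, the gene is inherited with the chromosome, so T need only be high during infection.

She should therefore try 12–20 hours with vector at 37 °C, at biosafety level 2, followed by fresh medium at 25 °C. Because tolerance may differ between species, she should run matched replicate wells at 25 and 30 °C, plus vector-free controls with and without polybrene at all three temperatures. The best setting produces the most fluorescent cells that go on dividing.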